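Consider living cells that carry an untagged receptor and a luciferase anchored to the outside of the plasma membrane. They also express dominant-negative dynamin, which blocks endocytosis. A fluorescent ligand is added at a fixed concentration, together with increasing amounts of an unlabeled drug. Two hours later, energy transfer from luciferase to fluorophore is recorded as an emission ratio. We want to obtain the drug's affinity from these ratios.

Each luciferase excites whichever bound tracers happen to lie nearby. The background-subtracted signal is therefore roughly proportional to Nθ, where N is surface receptor density and θ is tracer occupancy. For tracer concentration T and competitor concentration I,

θ(I) = T/[T + Kd(1 + I/Ki)].

Dividing by the tracer-only signal gives

Y = [N(I)/N(0)] × [θ(I)/θ(0)].

An ordinary competition fit assumes that the first factor equals one. Inhibiting dynamin cannot guarantee this, because it restricts removal while delivery continues. If a drug increases N before it displaces much tracer, Y exceeds one.

Such a rise occurs at β2-adrenergic receptors with low concentrations of ICI118,551 at room temperature, although increased delivery remains an unproven cause and other pairs need their own check at both temperatures. Cold slows membrane traffic, and incubating for the two hours on ice restores the normal curve.

Thus, incubate on ice, read promptly, and confirm that Y only declines. Setting Y to one half with N constant gives Ki = IC50/(1 + T/Kd). Use a Kd measured on ice, and verify that longer incubation leaves the IC50 unchanged.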